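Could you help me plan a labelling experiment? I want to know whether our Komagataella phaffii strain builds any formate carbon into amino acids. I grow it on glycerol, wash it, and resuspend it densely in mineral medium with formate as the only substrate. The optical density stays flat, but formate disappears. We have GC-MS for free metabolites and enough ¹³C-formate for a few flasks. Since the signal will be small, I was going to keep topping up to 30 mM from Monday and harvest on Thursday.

Move the main harvest to Tuesday, about 24 hours in, while the cells are still consuming formate. By Thursday you can expect less label in most free amino acids despite the top-ups, although methionine may hold on to it.

The probable reason is starvation. Oxidising formate supplies just one NADH, and assimilating it costs ATP and reducing power. When assimilation stalls, the free pools keep turning over and refill with unlabelled carbon from existing biomass. A weak positive could then look negative.

1. Set up replicate ¹³C flasks and matching flasks with unlabelled formate. If material allows, add a 2-hour sample to locate entry points and a late one to check for decline.
2. Every 5 to 12 hours, measure residual formate and restore it to 30 mM. Calculate consumption as (concentration after the previous feed − current concentration) / (elapsed time × cell density). If this rate drops sharply before 24 hours, harvest immediately.
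3. Quench in 60% methanol at about −27 °C, filter quickly, and extract in hot 75% ethanol.
4. Correct the peak areas for natural isotopes other than the metabolite's own carbons. Divide each isotopologue's area by the sum for that fragment. Labelling is the control M+0 fraction minus the sample M+0 fraction.
5. Keep only fragments whose controls match theoretical distributions within 5%. Accept a drop only if it exceeds both that measured error and replicate scatter.
6. Look at serine and methionine first. Label in fragments lacking the carboxyl carbon supports direct formate incorporation, whereas carboxyl-only label could be refixed ¹³CO₂.

The evidence for this timing is thin, so treat 24 hours as a starting point, and starvation as an inference. Your late sample will tell you how much label your own strain loses.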